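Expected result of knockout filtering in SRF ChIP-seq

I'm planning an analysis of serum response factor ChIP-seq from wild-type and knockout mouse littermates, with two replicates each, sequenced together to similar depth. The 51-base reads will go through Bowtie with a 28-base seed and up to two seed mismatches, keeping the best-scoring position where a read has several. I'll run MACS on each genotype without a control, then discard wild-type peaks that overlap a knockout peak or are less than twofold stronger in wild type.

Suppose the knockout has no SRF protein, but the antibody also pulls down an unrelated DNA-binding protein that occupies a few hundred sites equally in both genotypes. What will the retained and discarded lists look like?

Consider what the unrelated protein goes through. It sits on the same few hundred sites in either animal, is fixed there by crosslinking, survives shearing and is caught by the antibody. In the knockout it has no SRF competing for that antibody, so its recovery should be at least as good, and its fragments may take a slightly larger share of the reads. SRF makes the same journey only in wild type.

Reads with several possible positions could pile up in repeats, and MACS without a control will call some of those piles. To reach your retained list, though, a pile must be at least twofold stronger in wild type and uncalled in the knockout. A repeat fragment from either littermate gets the same read length, reference and alignment rules, so these artefacts should appear in both and be removed. Exceptions, such as segregating copy-number differences, should be few.

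A weak cross-reactive site could also slip below the knockout's calling threshold. Your twofold rule covers this, because equal occupancy gives a ratio near one, and only sites with low, noisy counts are likely to pass both filters. Conversely, a real SRF site will be lost if it overlaps a cross-reactive site or an open promoter that gives a background peak. That costs some sensitivity, but should affect a minority of sites.

I expect the filter to work as intended. The retained list should be dominated by SRF-dependent peaks, with CArG boxes, CC(A/T)6GG, enriched near the summits and familiar targets such as Egr1, Fos and actin genes, depending on the tissue. The discarded list should hold nearly all of the few hundred cross-reactive sites, similar in height in both genotypes and perhaps carrying that protein's own motif, along with shared repeat and open-chromatin artefacts and some weak or overlapping real SRF sites.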